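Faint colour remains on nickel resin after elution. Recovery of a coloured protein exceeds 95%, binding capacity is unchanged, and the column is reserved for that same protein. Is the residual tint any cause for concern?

No, carry on using the column. With recovery above 95%, unchanged capacity and only one protein going through it, the tint is most likely a harmless trace of retained protein or pigment. It takes very little to colour resin visibly.

After each run, wash with about five column volumes of buffer containing 500 mM imidazole, rinse with water and store in 20% ethanol. If capacity or flow eventually drops, or you need strict separation between batches, clean with 0.5 M NaOH for about 30 minutes, provided your resin tolerates it, then re-equilibrate. There's no need to strip and recharge for colour alone.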